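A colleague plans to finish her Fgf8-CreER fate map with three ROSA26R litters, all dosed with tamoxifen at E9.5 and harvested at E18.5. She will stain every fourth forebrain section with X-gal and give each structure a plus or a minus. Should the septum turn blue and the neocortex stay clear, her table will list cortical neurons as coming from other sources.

That minus could discard real descendants. In this lineage, E9.5 induction labels cortex less than E8.5 induction does, while still marking the septum. She should add the earlier pulse and assess recombination efficiency first, since ROSA26R reveals most adult forebrain neurons when suitably driven.

Its coverage differs between labs, and sparse evidence points to missed neurons, so she should check spare sections by β-gal and neuronal immunostaining. If the earlier pulse labels cortex, she should score a plus. If it doesn't, she should run a matched cross to the neuronal Tau reporter before filling in that row.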